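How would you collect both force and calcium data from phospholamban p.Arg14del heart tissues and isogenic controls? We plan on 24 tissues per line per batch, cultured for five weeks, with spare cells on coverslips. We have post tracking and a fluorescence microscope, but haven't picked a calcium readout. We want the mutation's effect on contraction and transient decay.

Any indicator you choose has to bind something the cells work with. That makes it a participant, and giving it to both groups doesn't guarantee that its effects cancel. Yeast researchers meet this when a tagged piece of the prion protein Sup35, added merely for tracking, abolishes a difference in aggregate size between mutant and normal strains.

Your equivalent would be putting GCaMP6f in everything. Over weeks it makes controls a little weaker and these mutants stronger, probably by softening calcium-driven damage. You could miss over half the deficit, though the evidence covers just one patient background.

Since that sensor can partly treat the disease, get your force result without it. Assign eight tissues per line to no transduction, eight to empty vector and eight to GCaMP6f at the same vector dose. Match age, pacing and bath calcium, and report one minus the mutant-to-control force ratio from the untransduced set. Read sensor transients as potentially rescued. Cross-check them in your spare, sensor-free cells with briefly loaded Fura-2, which buffers calcium too but avoids weeks of exposure, and include time to 80% decay.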